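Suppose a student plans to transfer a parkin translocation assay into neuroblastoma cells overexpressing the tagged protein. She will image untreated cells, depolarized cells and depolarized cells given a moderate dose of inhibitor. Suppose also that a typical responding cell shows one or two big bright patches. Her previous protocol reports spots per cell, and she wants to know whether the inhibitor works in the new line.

**Would a clear depolarization response validate her score?**

No. In SH-SY5Y cells, mean counts respond to depolarization and can still miss partial inhibition that intensity and area detect.

**Why might counting fail her?**

The chief suspicion is that inhibited patches become smaller and paler, yet each still counts as one.

**What should she try first?**

She should total each cell's patch area and divide mean patch fluorescence by the mean in its remaining cytoplasm. She should record counts too, but lead with those two measures if they resolve partly inhibited wells.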